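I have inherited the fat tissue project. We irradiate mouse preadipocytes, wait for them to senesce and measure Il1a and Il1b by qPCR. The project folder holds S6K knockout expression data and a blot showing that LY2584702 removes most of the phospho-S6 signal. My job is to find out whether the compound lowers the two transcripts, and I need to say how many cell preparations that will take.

Nothing in the folder tells me what the drug does to cytokines. In human fibroblasts with RAS-induced senescence, depleting either S6 kinase lowers cytokines with little change in phospho-S6, while this compound suppresses phospho-S6 and barely dents IL1A and IL1B. A clean blot therefore gives me no right to borrow the knockout effect. That evidence covers one compound in one model, so my cells need their own pilot.

I will provisionally assume a 20% reduction, accepting that there may be none. In cycles, δ = −log2(0.8) = 0.32. Splitting each independent pilot preparation between vehicle and drug will give me s, the standard deviation of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, I need about 9.5(s/δ)² + 3 pairs. If s were 0.4, that would be 18, whereas expecting a halving would suggest five.

I will add S6K1/2 knockdown and Torin1 as positive controls, and check that the drug lowers phospho-S6 while preserving phospho-4EBP1 and arrest. A weak response would then be believable without making S6K dispensable.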